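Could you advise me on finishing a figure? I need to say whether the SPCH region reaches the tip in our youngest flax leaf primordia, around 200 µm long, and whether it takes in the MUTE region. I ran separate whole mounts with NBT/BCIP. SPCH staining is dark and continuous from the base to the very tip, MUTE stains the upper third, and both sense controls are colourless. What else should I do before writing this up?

Go ahead and report the pattern from the preparations you have. Colour development misleads when scattered SPCH cells go undetected beyond a strong basal zone, and placing that boundary calls for tyramide fluorescence and confocal imaging. Your stain already reaches the tip, so there is no blank stretch in which a longer domain could hide. Photograph primordia of matched length beside their sense controls, and add scale bars. State that SPCH spans the axis at this stage and includes the MUTE region, describing the overlap as regional because the samples were separate.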